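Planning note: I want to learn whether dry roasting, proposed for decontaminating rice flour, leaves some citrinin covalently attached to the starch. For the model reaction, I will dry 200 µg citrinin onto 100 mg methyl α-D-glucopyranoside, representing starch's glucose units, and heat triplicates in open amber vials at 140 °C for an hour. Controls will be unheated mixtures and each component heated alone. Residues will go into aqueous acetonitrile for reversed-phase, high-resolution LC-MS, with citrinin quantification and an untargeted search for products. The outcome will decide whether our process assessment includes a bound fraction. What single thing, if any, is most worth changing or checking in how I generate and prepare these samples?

The model has to give citrinin a fair opportunity to react, because a negative result would remove the bound fraction from the assessment. Chemically, the glucoside is a sensible choice: its anomeric position is blocked, as in nearly all starch units, and it is present in roughly 600-fold molar excess.

On drying, however, citrinin will be left mostly on the surfaces of glucoside crystals or as separate particles. The glucoside melts near 170 °C, so at 140 °C it should remain solid, with most hydroxyls locked inside the lattice. Residual solvent will quickly leave the open vial. Rice flour instead enters roasting with roughly 12% moisture, and its starch is substantially amorphous, allowing closer contact and some mobility while it dries. Water also changes how readily citrinin decomposes and which reactive products form. The model could therefore yield little adduct even if flour binds an appreciable amount.

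Other losses matter less. Amber glass limits photolysis, and citrinin heated alone will indicate losses through volatilisation or decomposition. Small glucoside adducts should dissolve in aqueous acetonitrile, and the untargeted search can find them even after decarboxylation. None of these controls, though, would reveal a reaction suppressed by poor contact. Heating until the glucoside melts would improve contact but accelerate decomposition and depart from the chosen process temperature.

Surface reaction may still give a useful positive, but a false negative is a real risk. The most valuable change is therefore to run the same design with citrinin-spiked rice starch at flour-like moisture, keeping the glucoside as a guide to product masses. Since starch-bound material would stay in the pellet during extraction, that pellet should be washed free of unbound citrinin and digested with amylolytic enzymes, then examined for citrinin-derived sugar conjugates against the unheated control. A negative from the glucoside alone should not exclude a bound fraction.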